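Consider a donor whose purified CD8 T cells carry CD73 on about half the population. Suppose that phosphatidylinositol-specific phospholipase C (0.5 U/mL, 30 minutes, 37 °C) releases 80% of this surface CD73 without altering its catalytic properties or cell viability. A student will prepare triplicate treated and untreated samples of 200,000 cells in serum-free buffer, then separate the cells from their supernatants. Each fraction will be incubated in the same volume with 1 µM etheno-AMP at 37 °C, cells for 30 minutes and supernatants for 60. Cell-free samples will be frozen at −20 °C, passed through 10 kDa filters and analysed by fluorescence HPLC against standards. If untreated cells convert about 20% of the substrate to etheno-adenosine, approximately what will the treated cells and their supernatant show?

The obvious reading is that activity follows the enzyme, with 20% staying on the treated cells and 80% moving into the supernatant. That only half the cells carry CD73 is already included in the untreated value.

At 1 µM, the substrate is below the enzyme's Km, so conversion is roughly first order. The untreated cells give kt = −ln(0.8) = 0.22. Treated cells retain a fifth of that, 0.045, which corresponds to about 4% conversion. The supernatant has four fifths of the enzyme and twice the time, giving 0.36, or about 30% conversion.

This could be undone if other phosphatases or spontaneous breakdown supplied a substantial part of the etheno-adenosine. However, nucleoside monophosphates hydrolyse negligibly during an hour at 37 °C or frozen storage, and the filters remove enzymes before chromatography. The buffer contributes no serum phosphatases, purified CD8 T cells have little surface alkaline phosphatase, and viable cells keep their intracellular enzymes away from this charged substrate. CD73, which works efficiently at micromolar concentrations, should therefore dominate. Even if one percentage point of the original 20 came from another cell-bound activity, the predictions would shift by only a point or so.

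The straightforward estimate holds. Treated cells should convert roughly 4 to 5% of the substrate (about 0.04 µM product), and their supernatant roughly 30% (about 0.3 µM), while supernatant from untreated cells should show very little.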